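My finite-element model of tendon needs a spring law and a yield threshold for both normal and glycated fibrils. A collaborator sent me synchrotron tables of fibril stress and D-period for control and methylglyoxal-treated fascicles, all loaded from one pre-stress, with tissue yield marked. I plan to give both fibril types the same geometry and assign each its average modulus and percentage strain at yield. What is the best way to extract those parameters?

Glycated fibrils can start with a period 1–2 nm shorter, comparable to a normal fibril's whole stretch to yield. Applying their strain to normal geometry would make your model yield at too long a period.

That estimate comes from scant, high-dose evidence, so compare the initial periods in your tables first. If they differ, give each type its own D₀, set its threshold from absolute D at yield, and use the maximum slope of smoothed stress against D as its stiffness, in MPa/nm. Derive strains afterwards if your solver requires them.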